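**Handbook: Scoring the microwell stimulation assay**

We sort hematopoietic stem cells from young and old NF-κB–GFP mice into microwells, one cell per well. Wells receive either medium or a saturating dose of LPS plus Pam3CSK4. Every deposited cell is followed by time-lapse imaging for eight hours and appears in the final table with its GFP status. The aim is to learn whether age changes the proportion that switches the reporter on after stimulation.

1. Confirm the denominator. Reporter percentages can mislead about basal signaling in marrow, where weak activity may go unseen and activated old stem cells may differentiate before being gated. Here, every starting cell is followed through a strong stimulus, so responders stay in the count.
2. Divide the cells that turn green by all initially negative cells, and subtract the medium-only fraction to allow for spontaneous activation.
3. Compare ages using mice as replicates, since cells from one animal are not independent. Report the result directly as reporter inducibility.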